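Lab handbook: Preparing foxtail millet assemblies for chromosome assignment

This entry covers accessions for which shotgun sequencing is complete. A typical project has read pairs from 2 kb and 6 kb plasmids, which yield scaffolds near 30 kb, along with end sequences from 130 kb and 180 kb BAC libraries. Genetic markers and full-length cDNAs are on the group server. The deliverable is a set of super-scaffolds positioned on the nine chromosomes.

Always complete steps 2–4 before loading BAC ends. Inserts four to six times longer than the scaffolds pass over immediate neighbors. Even at high density, they can produce interleaved chains that greatly overstate genome length, and fingerprint maps are too coarse to untangle them.

1. Apply the plasmid pairs in increasing size, then compare scaffold length with BAC insert size. Here and throughout, demand two pieces of evidence per join, since one may be spurious. Skip to step 5 only if scaffolds already approach BAC length.
2. Download a separately assembled genome of a close, collinear millet cultivar. Poor contiguity is acceptable, because two independent drafts mostly break at different sites. If none exists, sequence 40 kb fosmid ends and substitute those links for steps 3 and 4.
3. Align the assemblies, choosing an identity threshold from their single-copy divergence. Chain strong hits into unique anchors by dynamic programming. Permit small gaps, because repeat insertions differ between cultivars.
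4. Connect our scaffolds wherever they anchor in succession along one scaffold of the other cultivar. This establishes the local order that BACs miss. Record order, orientation and approximate gap length, but import no sequence, so that variant calls remain genuine.
5. Add the 130 kb pairs, then the 180 kb pairs, and anchor to the map. The pieces are now long enough for these links to connect true neighbors.
6. Compare total span with genome size, as a large surplus points to interleaving. Derive that size from the original scaffolds plus unassembled reads, since transferred gaps describe the other cultivar.
7. Plot genetic against physical marker positions, because transferred order can mask rearrangements. A conflict common to independent assemblies suggests a map error.
8. Count cDNAs aligning intact to mapped sequence, and confirm that unplaced pieces carry few genes. These checks matter because the procedure rests on experience with just one pair of rice subspecies.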